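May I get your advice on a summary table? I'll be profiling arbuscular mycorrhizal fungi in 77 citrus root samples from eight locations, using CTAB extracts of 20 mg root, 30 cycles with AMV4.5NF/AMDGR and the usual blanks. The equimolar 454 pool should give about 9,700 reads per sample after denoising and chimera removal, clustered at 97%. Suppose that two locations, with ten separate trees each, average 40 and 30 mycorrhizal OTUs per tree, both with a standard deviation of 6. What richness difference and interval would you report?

The main question is whether 9,700 reads can adequately sample a community of 30 to 40 OTUs. AMV4.5NF/AMDGR enriches for arbuscular mycorrhizal fungi, although it also amplifies some other fungi. Even if only a third of reads were on target, roughly 3,000 would remain per tree, or about 80 to 100 per observed OTU. An OTU making up 0.1% of those reads would be expected three times and detected about 95% of the time.

Some rarer OTUs will be missed, but effort alone would have to hide a quarter of the richness at one location. With accumulation curves likely to be flattening, that would require a large, systematic shortfall in mycorrhizal reads. Equimolar pooling makes this unlikely, and nothing given suggests very different on-target fractions.

The ordinary comparison therefore applies. The standard error is 6 × √(1/10 + 1/10) = 2.68, and with 18 degrees of freedom the 95% margin is 2.10 × 2.68 = 5.6. The table should report a difference of 10 observed mycorrhizal OTUs per tree at 97% clustering (40 versus 30), with a 95% confidence interval of 4.4 to 15.6.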